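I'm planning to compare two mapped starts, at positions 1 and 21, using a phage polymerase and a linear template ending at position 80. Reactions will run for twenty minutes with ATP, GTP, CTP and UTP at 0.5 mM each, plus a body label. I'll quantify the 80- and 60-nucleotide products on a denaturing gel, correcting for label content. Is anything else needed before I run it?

Whenever a band is named from its size, I ask whether another species could be adding to it. Plasmid counts, for example, come out low when an opened circle migrates with a linear plasmid of similar length.

Start-site assays have that problem when transcription is halted by leaving out a nucleotide. Downstream RNA can escape the first stop and accumulate at the next, exactly matching the upstream product and inflating its share.

This depends on an artificial stop with more template beyond it. You supply all four nucleotides, so both products end where the template does, and the shorter one has no later stop to reach. Yours is an ordinary run-off assay. Run it as planned, assigning the 80-nucleotide band to position 1 and the 60-nucleotide band to position 21.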